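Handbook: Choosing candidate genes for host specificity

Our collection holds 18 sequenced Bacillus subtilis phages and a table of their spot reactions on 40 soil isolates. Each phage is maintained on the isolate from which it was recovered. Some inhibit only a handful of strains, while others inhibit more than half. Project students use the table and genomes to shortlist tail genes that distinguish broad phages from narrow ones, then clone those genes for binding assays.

1. Add the propagation host to every row before comparing genes. One genome can inhibit roughly 10% of a panel when grown on one strain and 70% when grown on another, so our labels may partly describe the maintenance hosts.
2. Regrow plaque-purified phages on two shared permissive hosts wherever possible. This is the essential step. Sequencing, CsCl banding and matching restriction-modification genes cannot replace it, because none reveals host-applied DNA methylation, the suspected cause.
3. Spot all stocks together at equal titre in triplicate, so that dose is controlled. Record clear, turbid and absent zones.
4. Calculate Dice similarity for each phage's two stocks as 2c/(a+b), where a and b count the strains each inhibits and c counts those shared. Low values flag host dependence. Evidence across species is sparse, so we need our own measurement.
5. Associate genes with range only among stocks from the same host, or a host effect could be credited to a tail gene.
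6. Confirm the decisive reactions by dilution plating before cloning, since a zone does not prove replication.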